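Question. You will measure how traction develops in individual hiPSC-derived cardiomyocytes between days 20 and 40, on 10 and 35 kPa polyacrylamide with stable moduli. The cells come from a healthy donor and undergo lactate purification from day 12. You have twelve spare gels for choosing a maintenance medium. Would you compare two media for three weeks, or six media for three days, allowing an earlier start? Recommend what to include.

Model answer. Gel ageing is an obvious concern, but the moduli are given as stable. The real difficulty is that the quicker screen substitutes an early outcome for a late one. That works only if the candidates keep their order, and a treatment that promotes growth need not preserve function.

Here the order can flip. Cells returned to standard glucose medium tend to be bigger and pull harder on day 20, yet can deteriorate and die sooner than lactate-fed cells, above all on stiff gels. A three-day screen could thus reject the better medium, and the main experiment would mistake the resulting decline for normal development.

Choose the three-week comparison, especially as laboratories disagree about this effect. Test glucose medium against the purification medium itself, which can support single cells through day 40 with no glucose recovery period. Make it from glucose-free RPMI 1640, glutamine, B27 containing insulin, and 4 mM sodium DL-lactate. Allot three gels to each medium at each stiffness, feed every two days, and judge by day 40 retention together with each cell's force divided by its day 20 value.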